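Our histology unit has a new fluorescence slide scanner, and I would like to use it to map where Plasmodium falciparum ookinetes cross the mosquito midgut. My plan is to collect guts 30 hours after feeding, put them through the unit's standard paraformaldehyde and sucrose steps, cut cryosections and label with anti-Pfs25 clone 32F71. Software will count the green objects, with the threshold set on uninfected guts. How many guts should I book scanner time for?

An antibody count includes only parasites whose epitope survives preparation, and 32F71 apparently does not recognise ookinetes after paraformaldehyde. Cutting cryosections does not undo the fixation. You could scan heavily infected guts and get empty maps, while your uninfected controls looked perfect.

Before booking anything, divide bloodmeal ookinetes from a known infected batch. Stain half unfixed and half after the unit's exact processing, with uninfected material beside each. The reason for the loss is unproven, so do not trust a shorter fixation without testing it. Another Pfs25 clone may work, but it must pass this check and then show parasites in infected sections.

Otherwise, keep your 30-hour collection and cut complete, oriented 2 µm series from embedded, blood-filled guts. Stain with Giemsa and read at 400–1000×, allowing roughly 300–400 sections per gut. Track parasites through adjacent sections to count each once, and record separately those yet to enter, those in the epithelium and oocysts.

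Save some mosquitoes for day 10 as well. Abundant oocysts after empty scans would mean that your detection failed.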